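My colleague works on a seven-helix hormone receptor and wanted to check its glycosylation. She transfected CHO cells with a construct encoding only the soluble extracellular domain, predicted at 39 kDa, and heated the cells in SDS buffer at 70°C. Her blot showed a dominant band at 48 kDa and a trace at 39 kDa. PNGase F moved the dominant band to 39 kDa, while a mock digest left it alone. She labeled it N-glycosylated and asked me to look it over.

Most people would first read the upper band as a glycoform and test it with PNGase F, and here that is right. The reading becomes unsafe for proteins with many transmembrane helices, whose monomers can run low and whose aggregates, formed in hot SDS, can sit just above the predicted mass. Those need comparison with a cold, mild-detergent extract that is never heated. Her construct contains none of the receptor's membrane helices, so that extra preparation is unnecessary. The controlled shift to the expected size supports her label, and she can keep it.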